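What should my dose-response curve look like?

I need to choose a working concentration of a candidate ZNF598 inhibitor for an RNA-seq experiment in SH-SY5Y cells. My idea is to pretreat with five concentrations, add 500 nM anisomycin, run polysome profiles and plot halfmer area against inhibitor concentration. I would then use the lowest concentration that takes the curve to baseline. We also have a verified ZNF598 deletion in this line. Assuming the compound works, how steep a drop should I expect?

You may never reach baseline, even with a perfect inhibitor. Halfmers can survive complete ZNF598 deletion in anisomycin-treated SH-SY5Y cells, possibly because they carry stalled initiation complexes. Chasing their disappearance could make you overdose the cells or abandon a good compound.

What you should look for is a damped response to anisomycin, with polysomes falling less and both 60S and 80S rising less. Your deletion line shows how much damping to hope for, and some shift may remain.

Run wild type, the deletion and each inhibitor concentration with and without anisomycin, at a time chosen from a pilot. For polysomes, 60S and 80S, calculate Δ as the value with anisomycin minus the value without it. List halfmers separately. For each signal that clearly separates the two lines, calculate 100 × (Δwild type − Δtest)/(Δwild type − Δknockout), and try plotting the average. This score is unvalidated, so 50 need not mean half the activity.

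Also dose the deletion line, since an effect that requires ZNF598 should disappear there. Take forward the lowest concentration that approaches the knockout response and passes that check.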